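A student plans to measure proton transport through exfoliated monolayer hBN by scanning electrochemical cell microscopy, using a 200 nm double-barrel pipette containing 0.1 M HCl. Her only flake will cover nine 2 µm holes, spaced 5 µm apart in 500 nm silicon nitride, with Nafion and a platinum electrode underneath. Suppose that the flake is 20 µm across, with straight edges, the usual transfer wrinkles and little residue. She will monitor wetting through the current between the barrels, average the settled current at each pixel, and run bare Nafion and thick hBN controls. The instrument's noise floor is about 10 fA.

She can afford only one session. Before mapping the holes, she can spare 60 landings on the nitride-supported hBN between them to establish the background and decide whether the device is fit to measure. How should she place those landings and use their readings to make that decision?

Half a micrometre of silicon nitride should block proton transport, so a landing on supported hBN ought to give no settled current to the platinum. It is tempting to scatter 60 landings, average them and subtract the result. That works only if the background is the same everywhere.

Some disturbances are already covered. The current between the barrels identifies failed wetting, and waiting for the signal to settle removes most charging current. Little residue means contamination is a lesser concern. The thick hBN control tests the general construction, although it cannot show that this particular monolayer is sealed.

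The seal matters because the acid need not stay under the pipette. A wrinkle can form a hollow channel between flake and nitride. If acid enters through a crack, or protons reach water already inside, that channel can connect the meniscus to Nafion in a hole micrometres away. But would current on a wrinkle show that anything is broken? Monolayer hBN passes protons, so they need no crack to reach water beneath it. They would still have crossed the lattice, which is the process she wants to measure. Rejecting the connected holes could therefore throw away real transport, while averaging those readings into the blank would set it too high.

I would have her image the finished device by atomic force microscopy before the session, covering the whole array because a wrinkle may lead to a hole other than the nearest. She should then put 48 landings on flat supported areas, away from wrinkles, rims and flake edges, and take her background and scatter from these alone. The remaining 12 go on wrinkles, with each reading compared against the image.

The device is fit to map if the flat set stays near the 10 fA floor and any activity follows wrinkles back to holes. Repeatable current without such a route is what would call for investigating leakage or damage.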